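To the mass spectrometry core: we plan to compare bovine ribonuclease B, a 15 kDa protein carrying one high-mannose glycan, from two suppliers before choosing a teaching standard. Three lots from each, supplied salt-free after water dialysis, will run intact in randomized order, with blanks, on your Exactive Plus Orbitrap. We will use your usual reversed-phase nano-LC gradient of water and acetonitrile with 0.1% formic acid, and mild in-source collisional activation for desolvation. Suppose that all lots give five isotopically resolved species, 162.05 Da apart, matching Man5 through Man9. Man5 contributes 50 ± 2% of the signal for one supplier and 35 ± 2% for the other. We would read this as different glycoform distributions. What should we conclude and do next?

Your reading depends on whether anything besides the glycan could produce a hexose ladder that differs between suppliers.

The first candidate is the in-source activation, since stripping mannoses from larger glycoforms would inflate Man5. However, mild desolvation is unlikely to fragment an intact 15 kDa protein much, and stripping has no reason to stop at Man5, so it should also give Man4 and smaller species. You see none. Both suppliers' proteins also experience the same settings, which leaves no obvious way for fragmentation to create a fifteen-point gap.

Glycation deserves a closer look, because a hexose attached to lysine adds exactly the same mass as a mannose, and a supplier that dried its protein with sugar could shift the whole distribution upward. Yet lowering Man5 from 50% to 35% that way would require modifying about 30% of the molecules. The same reaction would push some Man9 into a sixth peak, and your ladder ends at Man9 in every lot. Dialysed material gives no particular reason to suspect added sugar either.

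Ribonuclease is known to hold on to sulfate and phosphate, but those adducts add about 98 Da, and sodium adds about 22 Da. Neither would be mistaken for these steps at isotopic resolution, and dialysis followed by reversed-phase separation should keep them low. Glycoforms may differ slightly in ionization response, but that bias is shared between suppliers, so it affects the absolute percentages without explaining the difference. Randomization and blanks deal with drift and carryover, while three lots each show that the gap is much larger than the variation between lots.

None of these alternatives holds up, so I would conclude with good confidence that the suppliers have different glycoform distributions, with Man5 making up about half of the signal in one and about a third in the other. Run the comparison as planned and report the values as relative signal abundances. Both are consistent enough for teaching, so choose on price or on which five-peak pattern students will find easier to read.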